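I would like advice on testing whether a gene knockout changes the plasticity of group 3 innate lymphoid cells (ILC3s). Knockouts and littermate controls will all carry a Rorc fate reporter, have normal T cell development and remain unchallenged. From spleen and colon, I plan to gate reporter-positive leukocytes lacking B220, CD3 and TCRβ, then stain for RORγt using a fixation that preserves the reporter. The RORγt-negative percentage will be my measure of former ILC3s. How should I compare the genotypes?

Remove CD5-positive cells before you divide the population by RORγt. T cells carry the permanent Rorc label, and most no longer express RORγt, so those that enter your gate can look just like former ILC3s. They also greatly outnumber ILCs. Even after CD3 and TCRβ exclusion, they can contribute nearly half of the gate in colon and about three quarters in spleen. A genotype difference in these cells could be mistaken for altered plasticity.

1. Include CD5 in the surface stain, on a separate channel so that you can track its contribution in each genotype.

2. Select live, single, CD45-positive events, exclude B220, CD3 and TCRβ, and take the reporter-positive cells.

3. Display CD5 and keep the negative population. Locate the boundary with a fluorescence-minus-one control and the T cells present in that sample.

4. Record the CD5-positive fraction, f, for each organ of each mouse. Total labelled ILC frequency is the apparent frequency × (1 − f), assuming that the positive events are all contaminants and the rest are ILCs.

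5. Measure RORγt within the retained cells. Divide the number of CD5-negative, RORγt-negative cells by the number of all CD5-negative cells in the gate. Do not simply multiply your original RORγt-negative percentage by (1 − f), since the contaminants need not be evenly split between the RORγt subsets.

6. If you want a purity check, one approach is quantitative PCR for Trac and Trdc on both CD5 fractions, sorted from unfixed spleen. Run αβ T cells, γδ T cells, monocytes and ILCs from RAG1-deficient reporter mice alongside them. Expect plenty of Trac in the positive fraction and small amounts of both transcripts in the negative one.

Compare genotypes separately for each organ, with the mouse as the replicate, and claim a change in former expressers only if it appears among the CD5-negative cells.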